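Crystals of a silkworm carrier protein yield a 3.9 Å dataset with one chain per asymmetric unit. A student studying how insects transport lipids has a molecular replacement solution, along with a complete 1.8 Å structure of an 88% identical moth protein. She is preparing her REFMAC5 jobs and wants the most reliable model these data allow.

A hasty job would include riding hydrogens as a free benefit, probably worsening R free by around half a point.

1. What should she specify instead? She should use MAKE HYDROGEN NO and automatic X-ray weighting, which usually outperforms small fixed weights.
2. How should she use the moth structure? She should run 40 cycles with its ProSMART restraints, then 20 separate cycles with only jelly-body restraints (sigma 0.01), letting the model settle into her data.
3. Is the hydrogen penalty certain? No, it is unexplained and may vary between versions, so she can check with matched runs.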